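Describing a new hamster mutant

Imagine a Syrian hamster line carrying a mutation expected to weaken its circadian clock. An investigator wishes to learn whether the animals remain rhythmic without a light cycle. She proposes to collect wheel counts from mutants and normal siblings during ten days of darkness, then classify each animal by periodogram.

Persistence should be judged late. In one mouse line lacking Bmal1 in vasopressin neurons, most animals lose detectable wheel rhythms only after roughly 10 to 20 dark days. Weak home-cage rhythms apparently remain, although the assay's role is uncertain. Laboratories report differing outcomes, so hamsters need their own check. A sensible starting design records about four weeks and compares genotypes on the same assay over the same final week. Include wheel-free cages with motion sensors, and reserve "behaviorally arrhythmic" for a line that loses its rhythm under both conditions.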